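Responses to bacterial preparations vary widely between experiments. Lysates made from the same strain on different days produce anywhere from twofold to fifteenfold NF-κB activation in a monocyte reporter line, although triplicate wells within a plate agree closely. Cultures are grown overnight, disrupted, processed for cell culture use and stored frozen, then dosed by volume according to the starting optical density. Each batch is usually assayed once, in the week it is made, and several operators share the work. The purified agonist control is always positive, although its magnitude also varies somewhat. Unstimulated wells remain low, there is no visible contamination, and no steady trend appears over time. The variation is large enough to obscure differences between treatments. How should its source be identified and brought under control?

The likeliest source is lysate preparation, compounded by dosing on starting optical density, which says nothing about how much material survives disruption and processing. However, assaying each batch once confounds batch with assay day and operator. Close triplicates only show that pipetting within a plate is good.

Separate these first. Run retained aliquots of four to six batches, including the extremes, as dilution series on one plate alongside a full agonist curve. Repeat on three days with one operator. If batches keep their ranking and spread, preparation is responsible. If they converge but move together between days, the assay is responsible. Compare the doses needed for a fixed response, since saturation hides differences, and inspect raw signals, because small changes in a low background can greatly alter fold activation.

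If batches differ, measure their protein content. Convergence at equal protein points to disruption or recovery, so fix the cell density, volume, disruption settings, cooling, centrifugation and filter type. Differences persisting at equal protein suggest altered composition, often from variable overnight growth. Start from a single frozen stock, harvest at a defined growth phase, and wash pellets consistently. An endotoxin assay helps if the strain is Gram-negative and the reporter responds through TLR4.

Clarification and filtration deserve particular attention because they remove stimulatory envelope fragments. If you disrupt Gram-negative bacteria with a lysin, a 0.22 µm filter can even erase the response, possibly by trapping lysin-bound aggregates. This may not hold for your preparation, so assay one lysate before and after each step. If a step loses activity, use the less processed material. Plate unfiltered samples first, neutralizing any lysin, and require no colonies, since live bacteria can kill monocytes.

If assay days differ, standardize passage range, culture density, serum lot and stimulation time. If neither batch nor day reproduces the variation, have each operator assay the same lysate, then process portions of one culture.

For routine work, make a large pooled lysate, store single-use aliquots at −80 °C, and include it on every plate as a reference. Dose new batches by protein and accept them within a preset potency range, such as twofold of the reference. Compare treatments within the same plate and batch, or, if the treatments are applied to the bacteria, process them side by side in at least three independent preparations.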